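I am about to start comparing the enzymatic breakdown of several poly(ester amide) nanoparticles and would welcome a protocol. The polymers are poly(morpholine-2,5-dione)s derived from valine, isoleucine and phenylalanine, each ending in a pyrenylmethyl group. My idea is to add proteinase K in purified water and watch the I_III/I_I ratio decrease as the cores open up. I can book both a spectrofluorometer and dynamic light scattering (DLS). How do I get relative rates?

Plan for an increase. These particles give a water-like ratio of about 0.6 while still intact, and hydrolysis adds some 0.06 to 0.08. With proteinase K the trace then turns over and comes partway down, and the timing of that turn is your measure of rate. The cause is unsettled. Pyrene might move into less polar surroundings, or cleavage might free labelled fragments with a ratio of their own, but the procedure works either way.

First, make the particles by precipitation from acetonitrile into water containing 0.3% (w/v) poly(vinyl alcohol), and purify them. You want baseline repeats within about 0.01 of each other.

Second, bring them to about 6.5 µg/mL with purified water. Set excitation to 339 nm and take the emission at 387 nm divided by the emission at 376 nm.

Third, hydrolyse a control before using any enzyme. Prepare three samples with 2 mM NaOH and three without, and take fluorescence and DLS readings on either side of 24 hours at 37 °C. Only the alkaline samples should change ratio and shed count rate. Your phenylalanine polymer is the safest choice, as the others have no established response to base. The enzyme curves need not finish at this control's value.

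Fourth, start fresh samples with proteinase K at about 167 µg/mL and 37 °C. Read frequently at the outset and carry on past the maximum, which can take from about one hour to about ten.

Fifth, list the polymers from earliest maximum to latest. That reproduces the DLS ranking, but tells you neither how much has degraded nor when digestion ends. The count rate at the maximum is still around a third of its original level, and you should disregard DLS sizes from there on.

If your control rises and loses counts beside stable blanks, report that list as fastest to slowest. Should the blanks drift equally, or nothing respond, take your ranking from DLS.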